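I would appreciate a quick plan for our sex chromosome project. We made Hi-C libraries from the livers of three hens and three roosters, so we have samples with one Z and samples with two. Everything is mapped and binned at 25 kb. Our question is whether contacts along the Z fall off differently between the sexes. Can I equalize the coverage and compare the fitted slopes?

Comparing slopes at matched coverage is standard, and it falls short where homologs pair somatically, as in flies, because losing a partner may itself flatten decay. Your samples are chicken liver, where homologs normally lie apart, so each Z folds alone in both sexes. Go ahead without a pairing control. Downsample raw cis counts, balance each chromosome separately, and regress log median contact on log distance over the linear range. Trust a Z difference that repeats across birds and exceeds the sex differences on autosomes.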